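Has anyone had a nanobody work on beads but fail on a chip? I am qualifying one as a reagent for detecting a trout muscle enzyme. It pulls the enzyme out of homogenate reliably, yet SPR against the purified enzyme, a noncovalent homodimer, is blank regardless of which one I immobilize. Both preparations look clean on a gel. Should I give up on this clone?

Homogenates can contain unpaired subunits even when the purified stock is nearly all dimer. An epitope between the subunits would thus be reachable on beads and hidden in both SPR setups.

Amine-couple a little enzyme and split it with 30–60 seconds of 10 mM glycine, trying pH 3 before approaching 2. Back in buffer, verify that half the immobilized signal is gone, then titrate the nanobody again. Only then is a blank grounds for quitting. This behavior is sparsely documented, so check that an irrelevant nanobody doesn't stick too.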